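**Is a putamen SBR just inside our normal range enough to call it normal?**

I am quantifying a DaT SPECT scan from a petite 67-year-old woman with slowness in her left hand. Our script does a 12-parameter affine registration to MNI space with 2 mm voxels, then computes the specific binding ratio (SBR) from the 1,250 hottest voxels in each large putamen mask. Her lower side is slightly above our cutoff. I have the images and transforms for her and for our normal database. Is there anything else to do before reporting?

**Best answer**

Reporting that number as normal could miss a real deficit if her head is small. Affine registration scales the striatum along with the head, but striatal volume naturally varies only as about the 0.4 power of intracranial volume. Small heads thus arrive in template space with unusually big striata. The top 1,250 voxels represent only the bright center, and SBR comes out high. An increase of just 0.2 in the registration's volume scale factor can add a tenth or so to a normal SBR.

Reprocess her scan as follows.

1. Get that scale factor, DET = |det(A[:3,:3])|, where A takes native millimeters to template millimeters. Strip out voxel-size scaling, and invert the matrix if your software saves it the other way round.
2. Verify that DET rises as heads get smaller, because a reversed matrix would worsen the bias. MNI values usually lie between 0.9 and 2.0, centered near 1.4.
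3. Replace 1,250 with **N = round(1250 × DET^0.6)**. This is the essential change, as it follows the registered striatal volume. If her DET were 1.8, you would use 1,779 voxels. Each mask needs ample room beyond your largest N.
4. On each side, compute SBR = (mean of the N hottest voxels / reference uptake) − 1, and keep the lower value.
5. Put the whole normal database through the same steps and set a new cutoff. Normal values drop by around 10%, so the old cutoff could make her look falsely abnormal.

As a check, plot normal SBR against DET both ways. You should see a flatter but still positive slope, with tighter normal values that separate better from reduced scans. Do this locally, because validation across cameras is limited and the exponent may undercorrect the putamen. You may trade a little specificity for better sensitivity, so interpret her result alongside the visual read.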